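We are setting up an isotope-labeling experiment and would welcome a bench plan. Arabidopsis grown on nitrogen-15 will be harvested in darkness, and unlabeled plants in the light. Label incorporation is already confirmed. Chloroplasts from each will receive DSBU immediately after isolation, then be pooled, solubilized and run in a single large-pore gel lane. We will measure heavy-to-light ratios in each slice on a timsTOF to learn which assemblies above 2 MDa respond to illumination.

The customary choice would be digitonin, but it extracts very little once chloroplasts have been cross-linked. Pooling does not solve this, because both isotope channels lose material to the pellet. Dodecyl maltoside would give you ratios mainly for complexes below your range. Trust the cross-links to maintain the assemblies, and solubilize with SDS.

1. Treat each preparation, at 0.3 µg chlorophyll per µL, with 1 mM DSBU (10% DMSO final) for two hours at room temperature. Quench before pooling equal amounts of chlorophyll.
2. Bring the pool to 1% SDS, wait 20 minutes at room temperature, and pellet debris for two minutes at 20,000 × g.
3. Load a 20 µg chlorophyll equivalent. Leave Coomassie out entirely, and supply 0.1% SDS through the cathode buffer.
4. Process a second pool without DSBU to test whether high-mass signal needs the linker.

Experience with this extraction is still narrow, so check summed iBAQ and cross-link counts in your target slices first. Your ratios will describe recovered assemblies at apparent masses, and could also reflect differences in cross-linking or extraction.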